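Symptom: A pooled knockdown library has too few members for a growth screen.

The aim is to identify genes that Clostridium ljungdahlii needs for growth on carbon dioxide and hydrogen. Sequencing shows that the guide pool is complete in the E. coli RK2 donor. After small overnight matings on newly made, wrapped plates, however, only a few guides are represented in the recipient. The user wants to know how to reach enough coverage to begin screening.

Dry the mating plates unsealed and inverted at 37 °C for one to two days, then make them anaerobic. Concentrate about 40 mL each of early-exponential recipient and washed donor into roughly 100 µL altogether. Spread this and incubate it anaerobically, unwrapped, for 12–20 hours at 37 °C, so that it dries completely. Water reduces transfer, probably by loosening cell contact, and transfer is rare anyway, so repeating small, wet matings adds few guides. Evidence on the gain is thin, so compare fresh and dried plates before calculating how many matings your coverage requires.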